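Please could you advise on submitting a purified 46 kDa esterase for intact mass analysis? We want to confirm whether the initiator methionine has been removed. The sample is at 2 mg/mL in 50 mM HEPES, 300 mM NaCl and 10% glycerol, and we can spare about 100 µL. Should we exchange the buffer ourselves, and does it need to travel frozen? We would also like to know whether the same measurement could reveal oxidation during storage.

Intact mass will answer this well, since methionine removal lowers the mass by 131 Da. Send 25 to 50 µL with the full construct sequence, including tags, and the buffer composition.

Most facilities desalt by LC-MS and can take your sample as it is, so check before exchanging. For direct infusion, use a spin desalting column to move it into 100 mM ammonium acetate. Overnight shipping on cold packs is usually fine, but use dry ice if it is already frozen or transit will be longer.

Oxidation appears in steps of 16 Da, although low levels can be difficult to resolve at 46 kDa. Electrospray can itself cause some, so include a fresh or promptly frozen reference if possible. Locating the oxidised residues would require peptide mapping.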